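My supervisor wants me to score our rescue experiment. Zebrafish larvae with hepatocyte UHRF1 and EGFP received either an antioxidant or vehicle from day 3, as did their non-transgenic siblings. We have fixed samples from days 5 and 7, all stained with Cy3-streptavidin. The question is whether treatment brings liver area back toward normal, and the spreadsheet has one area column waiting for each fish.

Filling that column from Cy3 would confuse size with stainability. By day 7, UHRF1 livers go unstained although they are still there, and a drug that merely restored staining would look like regrowth. I will outline all transgenics, treated or not, by EGFP, and keep Cy3 for siblings. First I must trace day 5 transgenics both ways and confirm that any mismatch is small beside a meaningful rescue and unrelated to size. Failing that, I need histology. That check cannot vouch for day 7, so I will section a few of those larvae too.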